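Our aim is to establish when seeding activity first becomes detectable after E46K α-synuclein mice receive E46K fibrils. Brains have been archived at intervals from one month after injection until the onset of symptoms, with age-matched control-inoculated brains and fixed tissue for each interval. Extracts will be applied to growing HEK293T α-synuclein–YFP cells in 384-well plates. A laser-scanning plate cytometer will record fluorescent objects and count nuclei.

**Primary reporter.** We will use full-length α-synuclein–YFP carrying E46K and A53T together. This choice matters most, because the E46K-only reporter can miss even heavily affected brain and make the entire time course look negative. The suspected reason is that slowly growing aggregates cannot keep up with daily cell division. E46K would let the reporter take on the seed's fold, while A53T would speed its assembly. A more sensitive scanner cannot recover aggregates that the cells fail to maintain.

**Qualification.** Evidence for this choice is limited, and its explanation remains a hypothesis. We will therefore first test wild-type, A53T, E46K and double-mutant lines on late-stage brain with independently confirmed aggregates. We will change the primary reporter only if another separates these brains from controls more clearly. A response to recombinant fibrils will not qualify a line, since seeds recovered from brain may behave differently.

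**Outcome.** Plates will be scanned after four days. Each well's score will be total aggregate fluorescence divided by cell count, and wells will be averaged for each mouse. Scores will be compared with age-matched control brain on the same reporter, because backgrounds differ severalfold between lines.

**Negative samples.** We will examine these by phosphorylated α-synuclein staining and by blotting for insoluble total α-synuclein. Brains with aggregates but no cell signal will be flagged as possible reporter failures.

**Positive samples.** Maximum carryover will be calculated as injected mass × fraction of brain loaded per well ÷ well volume. It must fall well below the detection limit from a fibril titration on the same line, particularly at early intervals. Otherwise, we will not attribute the signal to newly formed seeds.

**Reporting.** We will report the earliest interval that exceeds its controls and passes the carryover check, showing every animal's value. Symptoms and phosphorylated inclusions will not be required, since seeding can occur without either.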